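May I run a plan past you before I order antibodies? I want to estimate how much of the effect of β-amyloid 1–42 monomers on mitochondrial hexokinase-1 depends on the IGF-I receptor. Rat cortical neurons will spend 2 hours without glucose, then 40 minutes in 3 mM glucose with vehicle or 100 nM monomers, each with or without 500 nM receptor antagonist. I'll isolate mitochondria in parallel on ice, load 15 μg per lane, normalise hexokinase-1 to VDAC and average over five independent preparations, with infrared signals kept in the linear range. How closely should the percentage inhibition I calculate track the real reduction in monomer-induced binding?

Since VDAC is your denominator, the first thing to consider is whether treatment changes it. A 20% fall in VDAC would masquerade as a 25% rise in bound hexokinase-1, which would matter. However, VDAC is an abundant, long-lived membrane protein, and all four arms share the same starvation. Forty minutes of monomers, or even a couple of hours of antagonist, is very unlikely to alter its amount that much. You can confirm this from the raw VDAC signal in your equally loaded lanes.

Hexokinase-1 binds reversibly, so some could detach during isolation. Losing the same fraction from every sample cancels in the percentage, and distortion would require treatment-dependent losses comparable to the monomer effect. Parallel preparation on ice makes that unlikely, provided the buffer and handling times match.

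The antagonist might also lower basal binding by blocking endogenous receptor signalling. That would exaggerate inhibition if you compared everything with vehicle, but your antagonist-only arm lets you subtract it.

Your calculated percentage should therefore track the real reduction well, with no substantial systematic bias expected, and I would order the antibodies. Using the hexokinase-1/VDAC ratios, calculate 100 × [1 − (monomers with antagonist − antagonist alone)/(monomers alone − vehicle)]. For example, if vehicle is 1.0, monomers 1.6, antagonist 0.9 and the combination 1.05, inhibition is 75%. Because this is a ratio of differences, its precision depends on the size of the monomer response. With an increase like that one, a rough uncertainty of 10 to 20 percentage points would be unsurprising, and a smaller increase would widen it. The figure describes the antagonist-sensitive share of the effect, which equals the IGF-I receptor's share to the extent that blockade is complete and selective.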